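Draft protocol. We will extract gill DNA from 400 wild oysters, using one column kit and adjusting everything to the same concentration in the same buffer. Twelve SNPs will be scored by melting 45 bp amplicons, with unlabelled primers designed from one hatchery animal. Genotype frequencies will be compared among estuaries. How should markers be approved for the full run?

Comments. Uneven salt is the usual worry in melting, but uniform extraction and buffer cover that. My concern is that one primer pair must copy two possibly different chromosomes equally. When recovery depends on sequence, something present can look absent. The two ends of a single transposon insertion in maize, for instance, can yield wildly different read counts, probably because their sequences amplify and align differently.

An oyster chromosome unlike the hatchery sequence could lag too, creating a false shortage of heterozygotes. In plants, even a mismatch under a primer's 5' end can move a heterozygote's curve toward the matched allele's homozygote, probably through unequal amplification. Test that suspicion in oysters:

1. Melt about 24 animals drawn from all estuaries, and repeat any giving an extra heterozygote shape.
2. Withhold persistently odd calls. Sequence about 500 bp from outside primers in an unusual heterozygote, an ordinary one and a homozygote.
3. Replace assays with variation anywhere under either primer.
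4. Confirm the remainder by sequencing members of each curve group, including apparent homozygotes.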